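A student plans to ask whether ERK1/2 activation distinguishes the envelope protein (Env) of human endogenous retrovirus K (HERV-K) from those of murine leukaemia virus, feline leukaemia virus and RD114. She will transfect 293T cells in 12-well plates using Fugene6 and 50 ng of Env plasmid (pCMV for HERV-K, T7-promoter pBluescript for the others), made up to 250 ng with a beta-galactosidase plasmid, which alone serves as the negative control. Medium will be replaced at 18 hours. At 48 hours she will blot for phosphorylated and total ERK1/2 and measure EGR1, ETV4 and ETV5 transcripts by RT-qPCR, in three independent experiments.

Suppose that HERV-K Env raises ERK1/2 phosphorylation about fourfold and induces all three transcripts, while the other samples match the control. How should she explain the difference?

The three comparison Env genes sit behind a T7 promoter, whereas HERV-K Env is driven by CMV. A T7 promoter needs bacteriophage T7 RNA polymerase, which 293T cells lack and which nothing in this transfection supplies. Their SV40 large T antigen is no substitute. The comparison plasmids will therefore make little or no Env, and those wells are effectively extra negative controls. They would match the beta-galactosidase sample whether or not their proteins can activate ERK1/2, and three independent experiments would simply reproduce that outcome.

She should explain the difference as the expected result of expressing only one of the four proteins. The fourfold rise in phosphorylation, with induction of EGR1, ETV4 and ETV5, supports activation of the pathway by HERV-K Env, but it cannot show that this property distinguishes it from the others.

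To make that comparison, she should move all three genes into the same pCMV vector, confirm comparable expression and surface delivery, for example with a shared tag, and then repeat the blots and RT-qPCR.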